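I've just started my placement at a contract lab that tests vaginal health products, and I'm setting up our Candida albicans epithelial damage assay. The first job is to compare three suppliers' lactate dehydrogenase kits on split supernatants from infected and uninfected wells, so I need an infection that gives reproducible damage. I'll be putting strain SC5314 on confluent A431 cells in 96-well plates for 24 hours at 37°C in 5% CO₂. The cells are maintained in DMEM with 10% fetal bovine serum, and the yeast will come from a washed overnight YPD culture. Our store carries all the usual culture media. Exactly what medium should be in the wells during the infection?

Whatever bathes these cells also goes into all three kit reactions, so it has to suit both the fungus and the chemistry. Serum is the first concern, because it contains its own lactate dehydrogenase. At 10% it would add a lot-dependent background and narrow the range over which I can compare kits. It does encourage hyphae, but SC5314 filaments well in warm culture medium under CO₂, and confluent A431 cells should tolerate a day without it.

DMEM often contains pyruvate, which is the product of the lactate oxidation that most kits measure and can slow that reaction. The effect could differ with each supplier's substrate concentrations. Phenol red adds absorbance near some formazan readouts, and its colour changes as infected wells acidify, so a single medium blank wouldn't fully correct it. Neither ingredient is needed for these 24 hours, and DMEM without them is a stock formulation.

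I see no reason to change the base medium, since the cells are already adapted to it. High glucose leaves a margin for two organisms feeding overnight. DMEM's bicarbonate runs slightly alkaline in 5% CO₂, but that favours hyphae and buffers the acid produced during infection. Washing the yeast removes the spent YPD. Candida lacks the mammalian type of NAD-dependent lactate dehydrogenase, so its growth should add little signal. Splitting each supernatant also means that well-to-well differences in damage reach all three kits equally.

I'll use serum-free, high-glucose DMEM with glutamine and normal bicarbonate, without phenol red or sodium pyruvate, in both infected and uninfected wells. I'll rinse the monolayers with it first to remove residual serum, and suspend the yeast in it too. I'm confident this will give clear, reproducible damage for comparing the kits.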